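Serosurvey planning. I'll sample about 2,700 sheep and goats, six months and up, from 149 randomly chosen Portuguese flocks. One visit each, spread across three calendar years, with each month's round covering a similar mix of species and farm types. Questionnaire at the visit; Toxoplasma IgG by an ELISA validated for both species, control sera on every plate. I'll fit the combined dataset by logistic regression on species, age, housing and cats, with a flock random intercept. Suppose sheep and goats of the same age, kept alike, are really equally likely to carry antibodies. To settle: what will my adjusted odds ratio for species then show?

The model compares the odds of seropositivity in sheep and goats at the same age, housing and cat exposure, while the random intercept allows for flockmates resembling each other. Could pooling three years create a species difference? Prevalence would have to change over time, and the species would have to be sampled at different times. Each round covers a similar mix, so a high-exposure year falls on both alike.

The adjusted odds ratio should therefore be close to 1, with a 95% interval that includes 1 in about 19 of 20 such surveys. If most flocks hold one species, its precision will depend heavily on how many flocks of each I sample.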